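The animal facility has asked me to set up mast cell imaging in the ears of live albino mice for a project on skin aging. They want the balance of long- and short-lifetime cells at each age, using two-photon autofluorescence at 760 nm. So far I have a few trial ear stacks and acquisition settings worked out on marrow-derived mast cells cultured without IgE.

These counts arise only from cells bright enough to be spotted and fitted. In living human dermis, short-lifetime cells are about 2.5 to 2.7 times brighter, opposite to unsensitized cultures, so long-lifetime cells easily drop out.

I don't know whether mice match that. I'll measure both groups in the ear at matched depths and fixed, safe power. The dimmer group's binned counts will set my threshold and my exposure: trial time × required photons / trial photons. Then I'll rescan for longer with a lower threshold. A larger long-lifetime share would reveal missed cells.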